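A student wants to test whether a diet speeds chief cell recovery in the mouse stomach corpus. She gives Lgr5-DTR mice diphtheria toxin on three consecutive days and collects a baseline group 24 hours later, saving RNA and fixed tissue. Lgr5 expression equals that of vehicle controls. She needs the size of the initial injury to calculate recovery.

**Is her starting depletion zero?**

It could be nearly total. Surviving gland and isthmus cells apparently raise Lgr5 enough to conceal the loss from both qPCR and in situ hybridization.

**How should she establish the baseline?**

She should stain for the chief cell marker gastric intrinsic factor (GIF), calculate 1 − (GIF+ cells per gland ÷ vehicle mean), and verify the loss histologically. Later GIF counts then measure recovery.

**Will Lgr5 always behave this way?**

It may not, since findings differ among laboratories. She should compare transcripts with cell counts at each harvest.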